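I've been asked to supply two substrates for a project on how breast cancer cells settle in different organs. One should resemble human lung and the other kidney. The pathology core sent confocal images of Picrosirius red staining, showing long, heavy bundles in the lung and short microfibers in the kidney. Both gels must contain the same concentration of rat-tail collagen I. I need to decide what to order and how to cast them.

Casting one cold and one warm is tempting, but 4 °C probably won't get me lung-scale bundles. I can make both at 37 °C by crowding with polyethylene glycol (PEG) at 100% fractional volume occupancy.

The assignment feels backward, so I'm writing it down: lung gets 8 kDa, and kidney gets 1000 kDa. The smaller polymer builds the longer, thicker fibers, maybe because the larger one's viscosity gets in the way. Leaving PEG out would give the very finest mesh, closer to marrow.

Equal occupancy means different mass concentrations. For each polymer I'll calculate M / (2.52 × R³) in mg/mL, using molar mass in g/mol and hydrodynamic radius in nm. Double-strength stocks in PBS then go 1:1 into neutralized 2.25 mg/mL collagen, followed by an hour's incubation and two PBS washes.

Since the radii are estimates and the trend has little independent support, I'll pilot several doses and compare reflectance images with the core's images. I'll measure stiffness too, as I can't credit architecture alone if the lung gel is also firmer.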